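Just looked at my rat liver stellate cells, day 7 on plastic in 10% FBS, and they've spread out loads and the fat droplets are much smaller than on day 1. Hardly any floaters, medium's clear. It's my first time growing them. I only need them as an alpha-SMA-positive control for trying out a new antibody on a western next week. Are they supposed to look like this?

Yes, that's just how they should look. Stellate cells on plastic in serum activate spontaneously over the first week or so, losing their vitamin A droplets and spreading into large, flat myofibroblasts. Clear medium and few floaters fit a healthy culture. Activation also switches on alpha-SMA, which is usually easy to detect by day 7 and strong by days 10 to 14, so your timing is good.

Keep them in 10% FBS and change the medium every two or three days. If they reach about 80 to 90% confluence before you need them, trypsinise and split them 1:2 or 1:3. They'll stay activated after passage, and you don't need to add TGF-beta. You can also harvest whenever there are enough and freeze the lysate.

A nearly confluent 6 cm dish should cover several blots. Rinse twice with cold PBS to remove serum proteins, then scrape into 150 to 200 µl of RIPA with protease inhibitors. Keep the volume small, because these flat cells give less protein than their coverage suggests. Leave on ice for 20 minutes, spin at about 14,000 g for 10 minutes at 4°C, and measure the protein in the supernatant.

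Load about 10 µg, reduced and boiled, on a 10 or 12% gel, start at the supplier's recommended antibody dilution, and look for a band at 42 kDa. Alpha-SMA is abundant, so try a short exposure first and drop to 2 to 5 µg if it saturates. Use a total protein stain as your loading control, since beta-actin runs at the same size.

If you have a spare lane, add a lysate with little or no alpha-SMA, such as freshly isolated hepatocytes. That checks that the new antibody isn't simply recognising other actins. Store the leftover stellate lysate in small aliquots at -80°C and you'll have a positive control for months.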